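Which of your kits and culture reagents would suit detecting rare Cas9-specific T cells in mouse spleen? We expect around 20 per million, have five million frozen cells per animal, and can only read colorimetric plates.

I don't sell kits, but I'd choose a precoated mouse IFN-γ ELISPOT with alkaline phosphatase and BCIP/NBT, such as Mabtech's ELISpot Plus. CTL's colorimetric ImmunoSpot kit is a good alternative. Stimulate with overlapping 15-mers matching your Cas9 species, at 1 to 2 µg/mL per peptide, keeping DMSO below 0.5%.

Use RPMI with 10% pretested FBS, glutamine, HEPES and 50 µM 2-mercaptoethanol, or serum-free CTL-Test if serum gives background. Commercial serum-free media can still contain proteins that primed cells may respond to, so before switching, compare with RPMI without serum (24 hours at most), checking that weak responses survive. Thaw with Benzonase or DNase to limit clumping, rest for one to two hours, then count live cells.

Cell number is your main limit. If you recover three million, plate three peptide wells and three DMSO controls at 400,000 each, plus one ConA well at 50,000, for 18 to 24 hours. Expect only eight specific spots per well, or 24 per mouse, so use a single pool and aim for background below two or three spots per well. Put spare cells into more replicates, include unexposed mice, and rehearse on a spare frozen spleen, ideally from a Cas9-exposed mouse.

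If that can't separate signal from background, expand the cells with peptides and low-dose IL-2 for about a week before the ELISPOT. This helps identify responders, but no longer measures their original frequency.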